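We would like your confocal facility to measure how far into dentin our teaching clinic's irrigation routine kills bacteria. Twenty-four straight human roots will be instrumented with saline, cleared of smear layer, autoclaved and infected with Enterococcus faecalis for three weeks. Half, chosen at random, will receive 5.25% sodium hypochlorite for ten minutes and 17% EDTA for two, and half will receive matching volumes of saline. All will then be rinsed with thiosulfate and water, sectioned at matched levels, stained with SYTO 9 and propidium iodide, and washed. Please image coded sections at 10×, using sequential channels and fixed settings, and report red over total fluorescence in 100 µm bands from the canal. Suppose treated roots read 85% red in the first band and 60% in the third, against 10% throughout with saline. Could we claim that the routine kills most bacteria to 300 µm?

A gap that large would be hard to blame on the roots or the imaging. Random allocation and matched levels spread out differences in tubule anatomy, coding protects the choice of fields, and sequential channels limit bleed-through. Thiosulfate stops the hypochlorite from working beyond its ten minutes. And if sectioning or three weeks in culture had killed many cells, the saline roots would not read just 10% red.

But how much of the light comes from bacteria? At 10× we cannot reliably resolve cocci about a micrometre across, so each band sums cells and the much larger volume of dentin around them. Dentin fluoresces by itself, notably in the green, and can retain dye after washing. That background might be comparable between groups if their dentin were alike. However, hypochlorite oxidizes its organic matrix and EDTA strips mineral, which can change both its own fluorescence and how it takes up stain. Thiosulfate reverses neither change, and the saline roots never receive this final exposure.

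If treated dentin loses green or holds more propidium iodide, your ratio rises without any additional cell dying. The effect would be strongest beside the canal and fade outward, just as killing would. It could also matter most in the deeper bands, where bacteria are usually sparser. Your third band is only ten points above half, so a modest background shift could turn a minority killed into an apparent majority. I expect real killing near the canal, but I cannot tell from these numbers how far it extends.

So I would not claim 300 µm from this design. Add a few uninfected roots to each group, otherwise processed and imaged identically, to show what dentin alone contributes in each band. Then let us examine the third band of the infected sections at high magnification, counting red and green cells within tubules. If the sterile dentin is dim and most of those cells are red, you can make the claim, with killing judged by membrane damage.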